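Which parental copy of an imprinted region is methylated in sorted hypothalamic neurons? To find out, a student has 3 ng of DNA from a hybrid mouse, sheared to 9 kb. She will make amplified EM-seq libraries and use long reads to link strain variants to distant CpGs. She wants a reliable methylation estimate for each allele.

**What limits her precision?** Each allele needs many independent molecules. Standard denaturation, in 20% formamide at 85 °C, probably breaks long templates, and PCR duplicates cannot replace them.

**What should she do instead?** She should combine 6.6 µL protected DNA with 13.4 µL formamide (about 67%), heat for 10 minutes at 80 °C and chill immediately. APOBEC then works in a 100 µL reaction without prior cleanup.

**Are more independent molecules guaranteed?** No, the evidence is limited. Yield should rise, but she must count deduplicated reads per allele before interpreting differences.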